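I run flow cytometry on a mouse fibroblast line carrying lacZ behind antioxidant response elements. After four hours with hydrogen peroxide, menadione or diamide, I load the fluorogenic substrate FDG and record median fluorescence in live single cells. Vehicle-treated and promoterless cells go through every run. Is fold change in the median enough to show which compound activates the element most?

It is not enough by itself. FDG fluorescence requires active β-galactosidase, just as a colorimetric assay does. Oxidants can inactivate that enzyme or hinder its synthesis even in cells that pass your live gate, so each compound's induction may be understated differently. Vehicle and promoterless samples cannot show this.

Split each of at least three independent cultures between cytometry and quantitative RT-PCR. Measure lacZ, a native target such as Nqo1, and a reference unaffected by treatment, including controls without reverse transcriptase. With near-perfect efficiency, induction equals 2^(ΔCt vehicle − ΔCt treated), where ΔCt is target Ct minus reference Ct. Prefer that ranking when the two disagree.

The limited bacterial evidence cannot tell you which doses are safe in fibroblasts. Incubate untreated reporter lysate with each dose or vehicle for four hours, include compound-only blanks, and add reductant only when assaying. Also treat a constitutive lacZ line, comparing its fluorescence with its lacZ mRNA. Use your medians only where neither the lysate activity nor the fluorescence relative to mRNA falls beyond replicate noise.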